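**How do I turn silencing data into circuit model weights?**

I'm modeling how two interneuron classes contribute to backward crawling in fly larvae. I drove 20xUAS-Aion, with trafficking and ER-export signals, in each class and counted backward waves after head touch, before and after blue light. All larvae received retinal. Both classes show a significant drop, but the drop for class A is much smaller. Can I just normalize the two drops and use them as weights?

**Best answer:** Hold off until you know that both starting values are normal. With those signals, Aion at 20xUAS can impair behavior without activation. If class A is already partly disabled, light has less left to remove, and your model will give an important pathway a small weight. Neither significance nor normalization rules this out.

Run each genotype unlit and retinal-fed beside its driver-only and effector-only controls. Where they disagree, shield the rig from stray light, apply 595 nm closing light, and repeat. If they still disagree, move to 5xUAS at the same landing site. That is where I would start this construct anyway. Confirm a normal baseline, inhibition comparable to GtACR1 or Kir2.1 under the same driver, and recovery after closing. Then fit your weights.

The case for 5xUAS comes from just one neuron type, so your current lines may pass. If you cross-check with KCR1, use its validated 20xUAS stocks, which can behave normally in darkness even with these signals, and give them the same controls.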